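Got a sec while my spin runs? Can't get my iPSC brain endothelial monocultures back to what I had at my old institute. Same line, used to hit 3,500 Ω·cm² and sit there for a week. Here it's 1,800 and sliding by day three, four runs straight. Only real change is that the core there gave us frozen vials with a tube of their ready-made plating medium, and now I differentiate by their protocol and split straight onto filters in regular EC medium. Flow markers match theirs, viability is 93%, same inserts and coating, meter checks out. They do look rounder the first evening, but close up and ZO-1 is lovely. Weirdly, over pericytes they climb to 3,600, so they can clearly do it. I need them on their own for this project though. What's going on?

My bet is that the core's plating medium contained a ROCK inhibitor and your regular medium doesn't. Y-27632 helps freshly split cells attach and spread just as it does thawed ones, which fits the rounder cells on the first evening. A poorer start can leave a weaker, shorter-lived barrier even with lovely ZO-1, because TEER picks up tiny leaks that staining misses. The pericytes are probably compensating for that start, so you shouldn't need them once it's fixed.

If that's them in the centrifuge, resuspend half with 10 µM Y-27632 and half without, and seed at least three inserts each at the core's density, typically one million live cells/cm². Remove it at the usual 24 hour medium change, photograph them tonight and follow TEER for a week, always at the same temperature. Flatter cells this evening would be encouraging, and a higher plateau that lasts past day three would settle it. If so, use it at every plating. Email the core for the recipe too, asking about RevitaCell or similar supplements, since the inhibitor may go by another name.

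If that doesn't close the gap, the next suspect is the rest of the medium. Retinoic acid strongly affects TEER and degrades easily, so use a fresh, light-protected aliquot at their concentration, usually 10 µM, and check whether it and bFGF should be present at plating. Serum type and lot matter too, so compare yours with their lot or with B-27. Less likely, freezing was weeding out poorly attaching cells, which you can test by freezing part of a batch and thawing it with Y-27632.

Should you still be stuck, ask for one of their vials and a tube of plating medium, and run both sets of cells in both media. That separates a differentiation problem from a plating problem in one experiment. Pericyte-conditioned medium is worth trying as a stopgap if the project allows it, but with 3,600 in co-culture, I'd leave the differentiation alone for now.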